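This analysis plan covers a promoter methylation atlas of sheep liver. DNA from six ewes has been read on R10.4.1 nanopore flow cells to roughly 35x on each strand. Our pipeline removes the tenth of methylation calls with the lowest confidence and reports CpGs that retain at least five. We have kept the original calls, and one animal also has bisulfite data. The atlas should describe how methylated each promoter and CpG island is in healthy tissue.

Before averaging, we will establish which sites the filter removes. Some CpGs seem to be ambiguous in almost every read, so ample mean coverage cannot guarantee five passing calls. Similar human pipelines can lose around one island site in ten. That guide is thinly supported and needs remeasuring in sheep.

1. Holding the cutoff constant across the genome, we will count calls before (N) and after (V) filtering, keeping strands separate.
2. We will report the share of all sites with N ≥ 5 but V < 5 within islands, GC bins, and promoters split at an observed-to-expected CpG ratio of 0.6. Sites with N < 5 get their own column.
3. We will flag retained sites that lose over 10% of their calls, and compute atlas values with and without them.
4. We will examine bisulfite values for lost, flagged and unflagged sites separately. Unmethylated sites appear more vulnerable, which could inflate promoter averages.

If losses are substantial, we will validate a looser cutoff or another caller before release.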